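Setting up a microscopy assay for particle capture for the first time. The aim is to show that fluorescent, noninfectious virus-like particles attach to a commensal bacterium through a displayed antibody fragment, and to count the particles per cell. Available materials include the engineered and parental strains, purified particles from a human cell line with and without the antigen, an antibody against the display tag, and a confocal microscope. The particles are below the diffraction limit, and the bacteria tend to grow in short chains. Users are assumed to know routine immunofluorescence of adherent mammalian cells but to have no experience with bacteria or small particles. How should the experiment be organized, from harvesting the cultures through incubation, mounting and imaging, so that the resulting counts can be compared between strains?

Stain in suspension, mount on agarose pads, and run both strains against antigen-positive, antigen-negative and no particles, in three independent cultures.

Harvest at matched growth phase after any induction, pellet at 4,000 g for 3 minutes, and resuspend to OD600 0.5 in filtered PBS with 1% BSA. Block for 30 minutes. Incubate 100 µL with equal particle numbers for an hour at 4 °C, rotating. Pilot roughly 10, 100 and 1,000 particles per cell, choosing a dose that gives separate spots. If antigen-negative particles stick to both strains, their human glycoproteins may be binding bacterial lectins, which BSA does not block. Try 50 mM methyl-α-D-mannopyranoside as a competitor, and use it in all tubes if it lowers background while preserving capture.

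Wash twice, fix in 2% paraformaldehyde for 15 minutes, wash, and stain the tag without permeabilizing. Use a secondary that cannot recognize the displayed fragment. Add DAPI and a wall or membrane stain in a spare channel to reveal cells and septa. Put 2 µL on a 1.5% agarose pad under a number 1.5 coverslip.

Use a 1.4 NA oil objective, roughly 70 nm pixels and 0.2 µm z-steps, with identical, unsaturated settings. Choose fields without viewing the particle channel. Also image dilute particles alone to establish single-particle brightness and confirm that both preparations match, since one spot may contain several particles.

Count surface spots on about 200 cells per condition with one threshold, including cells with none. Score individual cells within chains, or use spots per micrometre if septa are unclear. Compare strains using cultures as the replicates. Report all conditions, and estimate capture as engineered minus parental counts with antigen-positive particles, since antigen-negative particles can be stickier and overstate background.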